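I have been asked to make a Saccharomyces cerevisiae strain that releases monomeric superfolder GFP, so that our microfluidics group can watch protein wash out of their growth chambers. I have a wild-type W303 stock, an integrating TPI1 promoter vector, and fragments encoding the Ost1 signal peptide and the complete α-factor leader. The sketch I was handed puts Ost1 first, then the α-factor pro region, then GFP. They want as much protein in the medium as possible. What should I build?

The GFP found in the medium is what entered the endoplasmic reticulum (ER) and then escaped diversion to the vacuole. The pro region mainly helps this protein with entry, when it follows the posttranslational α-factor signal peptide. Ost1 works cotranslationally, so I have entry covered. The sketched hybrid would leave the ER faster, but in our strain it should secrete less, because it loses more to the sorting receptor Vps10. The penalty might be threefold, though that is an inference and the reason for the extra loss is unknown.

My main decision is therefore to fuse Ost1 directly to mature GFP. I will preserve signal peptidase cleavage and drop the pro region, Kex2 site and spacer.

Other labs report mixed results, so I will also build the hybrid and a version with the complete α-factor leader. I will immunoblot cells and medium from single-copy integrants at our working expression level, since the pro region might help an overloaded ER. Band size or mass spectrometry will tell me whether cleavage is clean.

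Before adding anything, I will image the cells. A glowing cytosol means failed entry, and GFP inside vacuoles outlined by FM 4-64 means diversion. A visible ER pool alone is no reason to restore the pro region.

If GFP reaches the vacuole and I may alter the strain, I will remove Vps10 domain 1 and confirm that carboxypeptidase Y stays inside. An F-fold gain would mean I had been losing about 1 − 1/F of the secretable protein, assuming unchanged synthesis.

I must not reuse this choice blindly. The hybrid works well for this GFP in Pichia pastoris, and if the group wants another protein, even another color, I will compare all three leaders again for yield and processing.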